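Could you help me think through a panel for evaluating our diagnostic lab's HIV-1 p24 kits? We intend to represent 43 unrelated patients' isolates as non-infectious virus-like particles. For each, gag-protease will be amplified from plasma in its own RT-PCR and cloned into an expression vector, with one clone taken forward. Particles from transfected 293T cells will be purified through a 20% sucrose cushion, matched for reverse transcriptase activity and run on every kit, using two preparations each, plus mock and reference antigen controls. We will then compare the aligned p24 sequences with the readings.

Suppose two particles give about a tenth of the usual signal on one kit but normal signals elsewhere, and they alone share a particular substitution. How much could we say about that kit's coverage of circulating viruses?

A p24 kit captures and detects antigen with antibodies against a few epitopes, so one amino acid change can sharply reduce the signal in one kit while leaving others unaffected. Normal readings on the other kits show that your two particles contain plenty of p24, and agreement between preparations would make a bad batch unlikely.

With one clone per patient, could the substitution be an RT-PCR error? At a rough error rate of one per several thousand to ten thousand bases, some of your 43 clones may well carry a stray change in the approximately 700 bases encoding p24. But such errors are scattered, and your amplifications are separate. Producing the identical amino acid change twice, in precisely the two clones with the same kit-specific defect, would be a remote coincidence. It is reasonable to treat this as a natural variant.

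You could therefore say that the kit has a real gap in coverage: it under-detects some patient-derived p24 variants by about tenfold, and the shared substitution is the likely cause. If the readings are in the linear range, those variants would need roughly ten times as much antigen to reach the cutoff. That matters most when antigen is scarce, as in very early infection, while samples rich in antigen could still test positive.

The size of the gap is less certain. Two of 43 is about 5%, with a 95% confidence interval of roughly 1–16%, and your panel may not match the subtype mix of the population you test. The substitution's frequency by subtype in sequence databases would give a better estimate. To establish that this residue is responsible, revert it in the two clones and introduce it into a normally detected one.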